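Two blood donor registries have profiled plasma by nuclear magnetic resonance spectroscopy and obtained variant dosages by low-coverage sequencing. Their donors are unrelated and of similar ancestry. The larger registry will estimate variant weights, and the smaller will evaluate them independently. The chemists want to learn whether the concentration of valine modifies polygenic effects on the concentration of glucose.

Both concentrations are heritable, so consider data generated the opposite way. With standardized valine E and glucose Y, write

E = h + k·gY + noise,

where h and g are centered genetic values. A variant-by-valine scan of glucose picks up g's variants, so its score S_int tracks g. Hence S_int×E contains a term proportional to g²Y. For g independent of Y,

Cov(g²Y, Y) = Var(g)Var(Y) > 0.

This holds in both registries, so replication reproduces the artifact, and robust standard errors leave the coefficient unchanged.

An additive valine score S_E estimates h and omits gY, which gives the remedy. In the larger registry, fit Y ~ aⱼGⱼ + E + bⱼGⱼE and E ~ dⱼGⱼ with covariates. In the smaller, standardize S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_E = ΣdⱼGⱼ, then test the product in

**Y ~ S_add + E + S_int + S_int×S_E + covariates.**

Repeat with the metabolites interchanged, correcting for every pair and direction examined.

The substitution sacrifices power, requires S_E to predict valine, and shows only directional asymmetry. Its backing comes chiefly from simulation, so check calibration and power in both directions with artificial traits built from the donors' genotypes.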